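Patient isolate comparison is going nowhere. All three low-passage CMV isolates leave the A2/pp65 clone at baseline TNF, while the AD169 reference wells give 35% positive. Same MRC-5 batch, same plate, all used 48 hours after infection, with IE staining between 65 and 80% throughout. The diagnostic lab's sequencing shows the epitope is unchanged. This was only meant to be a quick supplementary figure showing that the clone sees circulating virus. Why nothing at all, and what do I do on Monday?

The likeliest explanation is that the isolates display too little peptide. AD169 stocks are rich in pp65-packed dense bodies, which load A2 before US2 through US11 shut presentation down. Low-passage isolates generally deliver much less, so a good clone added at 48 hours can see nothing, and equal IE staining doesn't mean equal pp65. AD169 also lacks the ULb' region, including UL148, which weakens T cell activation by reducing surface CD58. Slower pp65 expression could contribute as well.

On Monday, infect with all four viruses plus mock, and test at 6, 24, 48 and 96 hours. Also add the clone at infection and measure supernatant IFN-gamma at 24 and 48 hours. At 48 hours, pulse duplicate target wells with a peptide titration (10 pM to 1 µM), and stain spare wells for pp65, HLA-A2 and CD58. Add UV-inactivated AD169, and a set pretreated with IFN-gamma (100 U/mL for 24 to 48 hours before infection), rechecking IE because infection may fall. If available, include a C*07:02-restricted IE1 clone, since MRC-5 carries that allele and it largely resists evasion.

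If UV-treated AD169 stimulates, input pp65 explains your reference. Similar peptide sensitivity on mock and isolate-infected cells points to antigen supply or processing, while poor rescue with low A2 or CD58 points to evasion.

For the figure, try early or continuous co-culture first, then a higher-avidity clone. Recognition of such strains varies between labs, so check timing, dose and effectors separately. IFN-gamma pretreatment may well not rescue it, and belongs in the legend if used. Failing those, feed infected-cell lysates to A2-positive dendritic cells, which supports the narrower claim that the clone recognises cross-presented pp65 from circulating strains. Report the negative fibroblast result alongside it.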